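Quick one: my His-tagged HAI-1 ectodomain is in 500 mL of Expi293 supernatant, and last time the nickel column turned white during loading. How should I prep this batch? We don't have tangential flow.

The white column means the medium stripped the nickel, which is a familiar problem with Expi293 supernatant. I'd switch to a strip-resistant resin such as Ni Sepharose excel, or its prepacked version HisTrap excel, so you can load all 500 mL without buffer exchange.

1. Spin at about 4,000 g for 20 minutes and pass through a 0.22 or 0.45 µm PES filter. Save a sample of the input.

2. Add HEPES or Tris to 20 mM and an extra 200 mM or so of NaCl, then check that the pH is around 7.5. Leave imidazole out of the load, and avoid inhibitor cocktails containing EDTA.

3. Load a 5 mL column at 3 to 5 mL/min, which takes two to three hours. Alternatively, roll with 2 to 5 mL of loose resin overnight at 4 °C and collect it in a gravity column.

4. Wash with 15 to 20 column volumes of 20 mM HEPES, 300 mM NaCl and 10 mM imidazole, pH 7.5. Keep the imidazole low, since proteins can come off this resin early.

5. Elute in the same buffer with 300 to 500 mM imidazole, then desalt or run size exclusion.

If you only have ordinary Ni-NTA, dialyze the clarified supernatant in 10 kDa tubing against 5 to 10 L of cold 20 mM Tris, 300 mM NaCl, pH 8, with two changes, one overnight. Refilter, add 10 mM imidazole and load. Ammonium sulfate precipitation at about 80 percent saturation will shrink the volume if tubing is short, but check recovery on a small sample and dialyze the redissolved pellet.

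Before committing the batch, try 10 mL on 100 µL of resin and compare input, flow-through and eluate by anti-His blot. Your old column should work again after washing and recharging with 100 mM nickel sulfate. If you kept last time's flow-through cold or frozen, much of that HAI-1 is probably still recoverable.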